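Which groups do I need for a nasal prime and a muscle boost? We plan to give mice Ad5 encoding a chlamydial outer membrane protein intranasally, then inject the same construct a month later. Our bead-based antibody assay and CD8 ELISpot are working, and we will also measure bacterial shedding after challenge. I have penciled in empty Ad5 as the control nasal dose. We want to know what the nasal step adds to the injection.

Make your main control a group that gets nasal buffer followed by the injected vaccine. Those animals show what happens when the nasal step is skipped.

Empty Ad5 cannot show that, because it immunizes against the carrier. Mice that have already met Ad5 tend to make smaller antibody and CD8 responses to its encoded cargo, sometimes none, which would flatter your nasal dose on any assay platform.

Keep that group as a third arm, and give a fourth buffer both times to define unprotected shedding. Use identical volumes, routes and dates, and equal particle doses wherever vector is given. Confirm exposure with anti-Ad5 serology.

On the log scale, report nasal vaccine minus nasal buffer as the overall gain. Nasal vaccine minus nasal empty vector isolates the antigen's share.

Suppression is not universal, and published findings are inconsistent. Antibodies can even be enhanced against epitopes on the capsid fiber and, without known cause, Friend virus antigens. Test your own route by calculating empty vector minus buffer, with two-sided intervals, for bead titers, spots and shedding individually.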